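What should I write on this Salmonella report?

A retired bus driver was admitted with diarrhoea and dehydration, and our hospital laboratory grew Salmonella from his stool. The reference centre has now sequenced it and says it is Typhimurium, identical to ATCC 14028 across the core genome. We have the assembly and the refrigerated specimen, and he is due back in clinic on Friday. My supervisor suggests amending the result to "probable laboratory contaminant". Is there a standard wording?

That amendment could erase a real infection and stop anyone looking for its source. Bacteria descended from this strain are recovered from people, farm animals, produce and water, and many match laboratory stocks exactly. They may repeatedly escape and die out before diverging, although that explanation is an inference.

For now, write: "This isolate belongs to a lineage found both in laboratory stocks and in real infections. Its source is unresolved." Keep him as a provisional case unless separate evidence points to contamination. Then investigate.

1. Allow for a contaminated or swapped specimen, a laboratory-acquired infection, and an ordinary infection from food, animals or the environment.

2. Establish which control strains your bench and the reference centre really use, and on which days. Do not assume, as British and Irish laboratories, for example, commonly use serovar Nottingham. Contamination is unlikely where 14028 is absent and more credible if both were handled manually at the same time.

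3. Strip sequencing controls and contaminating DNA from the assembly, then compare all of it with the reference and its relatives. Engineered transposons or markers point to a laboratory. Extra natural plasmids or prophages suggest time outside, but only about a tenth of field isolates have them. Most genomes of either origin show neither.

4. Look up where, when and from what the other cluster members were isolated, checking key details with submitters. Independent recoveries in laboratories without the strain support circulation. An identical genome alone does not connect him to another patient.

5. Ask him about food, animals, laboratory work, practical classes, his household's occupations and any driving of biological waste. He can be truly infected without any laboratory connection.

6. Collect a new stool on Friday for another laboratory to test, and reculture the refrigerated one meanwhile. The new sample is the stronger check, although he may have stopped shedding. Sequencing the same isolate again cannot exclude contamination that preceded it.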